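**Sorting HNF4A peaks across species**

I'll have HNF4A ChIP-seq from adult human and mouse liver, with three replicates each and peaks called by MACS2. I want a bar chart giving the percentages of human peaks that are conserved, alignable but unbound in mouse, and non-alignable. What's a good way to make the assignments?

**Best answer**

Your third bar counts things that weren't found. A count like that absorbs every miss by the finder, and any finder that filters candidates misses some. With one genome alignment as the finder, peaks belonging in your first two bars land in the third. Even permissive liftOver will thus exaggerate how much binding lies in unshared sequence.

A peak belongs there only if both pairwise chains and an independent multispecies alignment fail. With assemblies matched, run liftOver at minMatch 0.1, and query mammalian EPO for at least one base aligned to a mouse base. If they place A and B of your N peaks, with C in common, the non-alignable fraction is 1 − (A + B − C)/N. Call peaks placed by either source conserved when they overlap a mouse peak, and alignable but unbound otherwise.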